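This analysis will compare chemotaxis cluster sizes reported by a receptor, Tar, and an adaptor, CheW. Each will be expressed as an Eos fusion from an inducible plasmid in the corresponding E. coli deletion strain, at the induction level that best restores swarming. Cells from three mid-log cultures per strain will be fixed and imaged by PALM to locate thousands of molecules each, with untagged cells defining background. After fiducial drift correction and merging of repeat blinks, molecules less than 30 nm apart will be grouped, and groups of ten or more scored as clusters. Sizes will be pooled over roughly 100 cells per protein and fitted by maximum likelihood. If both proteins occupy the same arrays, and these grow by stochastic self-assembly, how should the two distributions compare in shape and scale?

Let's follow each protein into an array. Tagged Tar shares receptor positions with untagged Tsr and the minor receptors, while tagged CheW joins the baseplate or stays cytoplasmic. We then lose molecules whose Eos never matures or converts. Each count is therefore roughly array size multiplied by a protein-specific factor, which changes scale while preserving shape. Array spacing is well below 30 nm, so moderate losses shouldn't fragment clusters much, and the ten-molecule cutoff removes most free protein.

Next we pool cells. Could we manufacture a broad distribution from cells that each prefer one size? Those preferences would have to span tens to hundreds of molecules, whereas roughly twofold expression variation would mainly stretch an existing tail. We can also see directly whether small and large clusters coexist within cells.

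We should therefore expect the same broad, declining, roughly exponential or stretched-exponential shape for both, with many small clusters, few large ones and no preferred size. Scales should be of the same order but needn't match, because occupancy, induction and detection differ. If we fit with the likelihood truncated at ten, the curves should approximately overlap over their shared range after rescaling by each fitted characteristic size.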